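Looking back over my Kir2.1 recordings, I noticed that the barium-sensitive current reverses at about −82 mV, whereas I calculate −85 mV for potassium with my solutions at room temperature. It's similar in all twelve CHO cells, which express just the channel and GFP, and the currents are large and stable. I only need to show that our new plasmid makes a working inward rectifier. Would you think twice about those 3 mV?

No, I wouldn't. A large, stable, barium-sensitive current reversing within 3 mV of the calculated potassium equilibrium potential in twelve cells is just what you'd expect from working Kir2.1.

A small, consistent difference like that is within ordinary measurement error. A little electrode offset or imperfect junction potential correction could cover it, as could using concentrations rather than activities in the Nernst equation. Just state whether you corrected for the junction potential, which is typically about 4 mV with a KCl internal and nearer 15 mV with gluconate, and makes the true voltage more negative than the recorded one.

For the figure, show representative traces before and during barium, along with the mean barium-sensitive current-voltage relation. That should show large inward currents below reversal and only a small outward hump above it, declining with further depolarization. Report the current density at one voltage, such as −120 mV, and give the reversal potential with its spread beside the calculated value.

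If you already have GFP-only recordings, they make a nice comparison, but CHO cells have so little native inward rectifier current that I wouldn't hold things up for them. Your plasmid works, and you can go ahead and use it.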